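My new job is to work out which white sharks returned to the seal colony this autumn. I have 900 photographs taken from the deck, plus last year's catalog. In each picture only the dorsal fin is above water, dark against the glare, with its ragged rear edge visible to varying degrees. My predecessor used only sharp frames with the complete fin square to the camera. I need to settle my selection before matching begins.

A slanting view can bring out a sunken scar, but it compresses an outline. If I were identifying animals by healed bite craters on their bodies, rejecting angled shots could cost me matches. These pictures show only dark fins, though, so all my evidence is in the edge, and there is no surface relief to recover. My predecessor's rule is right for this material. I'll select focused, well-contrasted frames with the whole fin close to perpendicular, compare the notch patterns with last year's, and ask a colleague to confirm each returning shark.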